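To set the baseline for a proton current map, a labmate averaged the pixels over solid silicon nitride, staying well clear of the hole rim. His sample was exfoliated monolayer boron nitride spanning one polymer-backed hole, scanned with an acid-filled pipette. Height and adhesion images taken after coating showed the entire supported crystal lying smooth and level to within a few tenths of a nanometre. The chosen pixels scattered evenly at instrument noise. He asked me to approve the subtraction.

Pixels over a blocking support can carry real proton current when a wrinkle in the permeable crystal provides a channel, probably water-filled, to a polymer-backed hole. Such pixels would inflate a baseline. That requires a raised ridge, typically a few nanometres high, and his images show none. They were also taken after coating, so they would have caught any wrinkles formed in that step. His supported area is therefore a valid blank, and he has already avoided the rim. I approved the average and told him to subtract it as planned.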